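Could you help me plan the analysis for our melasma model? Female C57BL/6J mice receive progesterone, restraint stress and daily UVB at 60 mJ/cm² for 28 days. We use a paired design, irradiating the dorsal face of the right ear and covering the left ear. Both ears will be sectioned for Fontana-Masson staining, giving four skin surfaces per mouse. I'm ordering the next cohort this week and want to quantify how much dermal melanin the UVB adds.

Order additional mice for sham irradiation, because none of those four surfaces is a dependable untreated baseline. Expect the right ear's ventral dermis to fall below control levels as its dorsal dermis darkens, leaving their sum roughly normal. The covered ear has a separate problem, since systemic treatment can darken it.

1. Give matched shams the same progesterone, restraint and handling, with the lamp off. This isolates UVB. To measure the whole regimen's effect, also include shams without hormone or stress. Treat left ears as secondary controls.
2. Mix the groups within each staining run and apply the same threshold.
3. Segment every section into dorsal epidermis, dorsal dermis, ventral dermis and ventral epidermis.
4. Save both area fraction and melanin-positive area per millimeter of ear length. Thickening can lower the fraction without any pigment loss, so use the per-length values for sums.
5. Reduce the sections to one mean per region per mouse. Label the irradiated right ears' group means E for dorsal dermis and S for ventral dermis. Label those from sham right ears E0 and S0.
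6. Report E/E0, S/S0 and (E + S)/(E0 + S0). Obtain confidence intervals, for example by resampling whole mice. Then run the same analysis on the epidermis, where the exposed face and total should rise with little ventral change.
7. Read S/S0 before quoting any dorsal-to-ventral ratio. Even after baseline adjustment, that ratio is inflated by S0/S. If the ventral dermis lost a third of its melanin, your fold change would be 1.5 times too large.

Write that UVB added dermal melanin overall only if the sum increases. If the faces diverge around a steady sum, describe a changed distribution, without claiming migration or exact conservation. Support for this pattern comes from just one laboratory, so use your shams to confirm it in this cohort.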